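To learn how quickly inhaled nanoparticles cross the lung lining, researchers spray them onto cultured cells and sample the fluid beneath. Cell lines, however, cover themselves with different depths of liquid. A deep layer may delay the particles and make the cells seem sluggish.

Microscopists who gauge membrane thickness with a hovering, current-sensing pipette face something similar. It rides lower over a strongly charged support, making a weakly charged membrane on top seem thicker. Both methods risk folding an unrelated feature of the specimen into the answer.

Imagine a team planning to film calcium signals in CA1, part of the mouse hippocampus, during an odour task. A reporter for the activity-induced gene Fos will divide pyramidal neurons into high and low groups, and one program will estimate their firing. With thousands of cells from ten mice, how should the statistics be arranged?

Here the feature folded in, like depth or charge, is the flash produced by each electrical spike. In brain slices, Fos-induced cells give smaller flashes, although the time course and the cells' electrical properties are similar. The reason is unknown. One program will probably undercount their spikes, so even impeccable statistics could report equality where Fos-high cells fire more, or in another pattern.

The analysis therefore needs calibration data. The team should electrically trigger known spike counts, including bursts, in both groups and measure integrated fluorescence per spike. If responses are roughly linear, they should divide each mouse's high-to-low ratio of signal per second by the per-spike ratio, then test across mice with the calibration's uncertainty included.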